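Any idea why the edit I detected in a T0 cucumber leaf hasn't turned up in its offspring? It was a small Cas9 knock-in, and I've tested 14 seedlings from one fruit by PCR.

Most likely the T0 was chimeric, with the knock-in in that leaf but few or none of the cells that made the gametes. A uniformly heterozygous parent should transmit it to at least half its offspring, so 14 negatives would be very unlikely.

First rerun the seedlings alongside the T0 DNA and an endogenous control to exclude failed PCR. Sequence the T0 product too, using primers outside the homology arms and absent from the whole construct, because leftover or randomly integrated donor can mimic a knock-in.

If it's real, test 50 to 100 more seedlings in pools of five, preferably from other fruits. If the plant is alive, genotype each branch and self flowers on positive ones. Failing that, regenerate from positive tissue or make new lines, keeping those positive in several separate leaves. Among those, plants with no intact Cas9 site left may be better bets, since that suggests strong, early cutting.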